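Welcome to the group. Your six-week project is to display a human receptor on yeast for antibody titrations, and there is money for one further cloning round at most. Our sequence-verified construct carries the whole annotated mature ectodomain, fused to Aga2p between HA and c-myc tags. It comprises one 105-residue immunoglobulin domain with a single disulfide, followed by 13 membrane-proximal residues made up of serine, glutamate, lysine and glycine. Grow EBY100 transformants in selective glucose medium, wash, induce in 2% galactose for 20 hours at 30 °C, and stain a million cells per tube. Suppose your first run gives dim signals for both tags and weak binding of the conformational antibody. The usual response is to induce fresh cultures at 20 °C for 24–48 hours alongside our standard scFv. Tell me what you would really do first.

Induction at 20 °C became routine for scFvs, whose folding and export often limit display. The question is whether this receptor differs in a way that makes that remedy irrelevant. It is a small immunoglobulin domain that must form a disulfide and pass the same secretory quality control, so the reasoning carries over well. Dim tags with weak antibody binding are consistent with too little fusion reaching the surface, and do not yet show that the displayed protein is misfolded.

The construct boundaries could justify recloning if they cut through the fold or included a hydrophobic segment. Here the whole annotated ectodomain is present, and the 13 extra residues are polar and likely to behave as a linker. They contain no cysteine to compete with the Aga2p disulfides. Their lysines raise the possibility of proteolysis, but there is no arginine to form a preferred Kex2 site. In the usual arrangement, cleavage there would also remove c-myc while sparing HA, which is not the pattern described. Sequence verification makes a frameshift or premature stop similarly unpersuasive.

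A human receptor might need a partner chain or mammalian glycans, but nothing stated points to either. A glycan dependent epitope would explain weak antibody binding without explaining why both tags are dim. Likewise, an unfavourable fusion orientation could obscure the epitope, but that can only be judged once there is enough protein on the surface. None of these possibilities warrants spending the only cloning round now.

Poor induction, an unhealthy culture or faulty staining could lower all the signals together. Washing before galactose makes glucose carryover unlikely, and the standard scFv already tests the shared medium and tag reagents. If it is also dim, the fault probably lies in the procedure, whereas a bright scFv would point to the receptor fusion.

The usual response is therefore the right first step. Induce fresh cultures at 20 °C alongside the scFv, stain at 24 and 48 hours for both tags and the conformational antibody, and leave the construct unchanged. Confidence in that choice is high, although improved display is likely rather than assured.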